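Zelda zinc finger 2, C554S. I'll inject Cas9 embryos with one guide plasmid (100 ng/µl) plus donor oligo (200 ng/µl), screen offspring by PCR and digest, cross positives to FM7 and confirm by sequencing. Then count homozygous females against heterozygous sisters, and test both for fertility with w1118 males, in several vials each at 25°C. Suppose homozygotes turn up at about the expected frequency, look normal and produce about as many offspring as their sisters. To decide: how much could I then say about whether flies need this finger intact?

I could say with reasonable confidence that flies do not need this finger intact for survival, normal gross appearance or female fertility at 25°C in the laboratory. That would include Zelda's maternal role in the early embryo.

The main thing that could mislead me is maternal supply. Homozygous daughters of heterozygous mothers receive wild-type Zelda in the egg, so their survival alone would show only that the mutant protein suffices later in development. The fertility test closes that gap. Eggs from homozygous mothers contain only mutant maternal Zelda, and if it could not support genome activation, those females would leave few or no offspring.

The w1118 fathers do not undermine this. Their wild-type allele is transcribed only in the zygote and cannot substitute for the maternal supply. Also, zelda is X-linked, so sons receive no paternal copy and develop entirely on mutant protein. Normal brood sizes with the usual share of sons would cover maternal and zygotic function together.

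The substitution is a fair test of the finger. Replacing a zinc-binding cysteine with serine removes one of the four ligands holding such a small domain together, so it should substantially disrupt the fold, and sequencing will confirm that the change is present. An unrelated mutation from the injection would be much more likely to cause a defect than to conceal one.

For the counts, crossing mutant/FM7 females to mutant males should give homozygous and heterozygous daughters at about 1:1, distinguishable by Bar. Several vials per genotype are enough to exclude lethality, sterility or a large fall in output, although a difference of roughly 10 to 20% could be missed.

If the results come out as supposed, I will report that C554S homozygotes are viable and fertile, and that an intact finger 2 is not essential under these conditions.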